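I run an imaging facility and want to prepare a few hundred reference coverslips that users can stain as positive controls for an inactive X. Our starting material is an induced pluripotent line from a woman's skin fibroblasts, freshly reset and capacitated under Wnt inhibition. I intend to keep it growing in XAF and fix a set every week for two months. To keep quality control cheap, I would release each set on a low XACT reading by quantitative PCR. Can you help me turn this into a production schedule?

The most valuable change is to grow the cells in E8. Although XAF (XAV939, Activin A and FGF2) maintains Wnt inhibition, it does not keep the new inactive X intact. Your last sets could have no XIST at all, whereas in E8 you can expect it to last for several weeks. Nobody yet knows which difference between the media matters.

Change the release test too. Bulk XACT can fall while inactivation erodes, so a low reading could pass your worst coverslips.

1. Freeze plenty of vials now, and keep RNA and fixed cells as your starting reference.
2. Plate in E8 on Geltrex at 5% oxygen, changing the medium daily.
3. Split with TrypLE or 0.5 mM EDTA, and give 10 µM ROCK inhibitor for 24 hours. This is routine handling whose influence on erosion is untested.
4. Use your PCR budget to follow XIST against the starting RNA every few passages. Treat it only as an early warning, since naïve cells express XIST without inactivation.
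5. Stain for H3K27me3 together with XIST and XACT RNA-FISH now, near week three and at each fixation.
6. Release sets in which the proportion of nuclei with an XIST cloud on an H3K27me3 domain stays near its starting value. Count nuclei as eroded when both are missing and XACT is biallelic. Two XACT signals with the other markers intact are acceptable, since a recently silenced X may still express it.
7. Fix large sets early. If erosion climbs, thaw another vial, because E8 cannot reverse it and old E8 cultures erode too.

This advice has a narrow evidence base and may not transfer to your line. Divide your first batch between both media and compare eroded fractions over time. Finally, tell users that these cells are unsuitable as imprinting controls, because most imprints are lost during resetting.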